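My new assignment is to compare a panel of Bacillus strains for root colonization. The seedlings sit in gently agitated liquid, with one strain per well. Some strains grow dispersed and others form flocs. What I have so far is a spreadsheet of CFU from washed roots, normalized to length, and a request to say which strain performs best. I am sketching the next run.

I should rinse lightly, image both sides of the rinse, and measure passage to a fresh seedling as well as direct counts. It is tempting to wash until the flocs are gone, but attached flocs may be the very biofilm I want to measure. Most of it can break away, and detachable pieces may even help start biofilms elsewhere.

Per strain, I'll need twelve or more matched seedlings, plus some for photographs, all colonized for 48 hours. Each gets the same two slow dips. Half go straight to harvest. The rest each become the sole inoculum for a sterile seedling in fresh medium, and I'll dip and harvest that second root after 48 hours at about 90 rpm. Before plating, I'll break up the bacteria in saline and check for clumps and chains, since both depress counts.

That gives me two rankings of mean log CFU/mm. Agreement settles the choice. Disagreement, with obvious losses in the photographs, means I treat direct counts as lower bounds and weight passage more heavily. The second root loses cells to rinsing too, and I have no correction factor. Any claim about soil will need pots.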